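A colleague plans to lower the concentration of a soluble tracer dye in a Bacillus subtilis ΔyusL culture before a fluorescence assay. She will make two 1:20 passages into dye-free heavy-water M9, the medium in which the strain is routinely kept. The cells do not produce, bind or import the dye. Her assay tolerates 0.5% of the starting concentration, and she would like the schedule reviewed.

Dilution predicts carryover exactly when a substance travels only with the transferred liquid. It is an inadequate guide to replacing membrane fatty acids in cerulenin-treated ΔyusL cells in heavy-water minimal medium. There, clearing native chains and adapting to feeding is reported to take five to eight passages, and harvest depends on GC/MS and steady growth.

Her dye, however, stays in the liquid, and her cells have nothing new to adapt to. The remaining fraction is 1/20 × 1/20, or 0.25%, which is half her limit. She should go ahead with two passages.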